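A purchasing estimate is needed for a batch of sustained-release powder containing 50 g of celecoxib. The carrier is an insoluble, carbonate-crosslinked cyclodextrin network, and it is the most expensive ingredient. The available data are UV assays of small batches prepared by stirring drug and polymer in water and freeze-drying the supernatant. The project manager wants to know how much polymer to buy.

First remeasure loading with the drug fully dissolved in ethanol, because the order depends on it.

Define L = 100 × drug mass / carrier mass. The polymer required is then 5000/L grams, before handling losses.

At low occupancy, uptake is approximately K × C, where K represents affinity and C is dissolved drug concentration. Water makes K large but caps C at a tiny solubility. Ethanol lowers K but can raise C a thousandfold, so uptake can still rise. Filtering also saves particles that supernatant recovery discards. Together these changes may multiply L by about ten, dividing the order by ten.

This model is unverified and the evidence sparse, so measure L directly. After confirming that the polymer withstands absolute ethanol, stir 5 mg/mL carrier with 10 mg/mL drug for 48 hours at room temperature, shielded from light. Filter and dry for about three days at 25 °C, treating water and 50% ethanol controls alike. Extract, assay by UV and check for surface deposits against a physical mixture. Use the best verified L, allowing for roughly 90% of the drug staying in solution.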